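A mycobacteriologist would naturally assume that a protein with a mutated export signal gives an empty surface extract. Yet it can vanish from the medium while remaining fully extractable, possibly because partner proteins help to target it. The general warning is that something nominally disabled can still register strongly, depending on the assay.

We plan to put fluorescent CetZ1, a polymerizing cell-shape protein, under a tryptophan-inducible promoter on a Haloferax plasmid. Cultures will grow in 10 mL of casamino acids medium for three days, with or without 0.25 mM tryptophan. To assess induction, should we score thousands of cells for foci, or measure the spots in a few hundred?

Our reference is only assumed inactive, and leftover activity can fill a presence-or-absence score. The cases match in logic, though not in mechanism.

| Part | Mycobacteria | Haloferax |
|---|---|---|
| Supposed zero | Export mutant | No inducer |
| What may remain | Extractable protein | Spots from leakage |
| False verdict | Signal is background | Induction failed |

Choose the measurements. With the related protein FtsZ1, stationary H. volcanii cells can show foci equally often with or without inducer. Uninduced spots, however, are multiple, small, roughly tenfold weaker and gone after 12 hours of regrowth. Induced foci are single, bright and persistent, and probably aggregates.

CetZ1 may differ, so check. Measure spot number, size and intensity at fixed, unsaturated settings, including plasmid-free cells, and repeat 6, 12 and 18 hours after dilution. If bright single foci linger, titrate tryptophan below 0.25 mM.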